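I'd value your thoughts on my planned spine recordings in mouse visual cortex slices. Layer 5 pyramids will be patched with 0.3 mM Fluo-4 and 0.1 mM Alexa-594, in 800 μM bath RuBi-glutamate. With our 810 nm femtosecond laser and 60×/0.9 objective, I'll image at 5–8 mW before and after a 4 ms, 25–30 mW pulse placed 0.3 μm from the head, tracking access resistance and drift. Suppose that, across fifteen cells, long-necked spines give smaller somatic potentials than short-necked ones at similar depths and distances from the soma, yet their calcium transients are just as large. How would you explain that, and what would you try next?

My leading explanation is that long necks resist current flow, so a well-activated head delivers less charge to the dendrite. Similar calcium suggests comparable glutamate delivery, though it mainly reports NMDA receptors, so fewer AMPA receptors could also explain it.

Could imaging at 810 nm be uncaging too? Two-photon excitation scales with power squared, giving roughly 3–10% of the uncaging rate, and the beam passes each spot in microseconds rather than 4 ms. That is negligible, and both groups share it.

Next I'd estimate neck resistance from Alexa fluorescence recovery after photobleaching, compare spines matched for head volume, and repeat with Fluo-5F to confirm that the equal transients are unsaturated.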